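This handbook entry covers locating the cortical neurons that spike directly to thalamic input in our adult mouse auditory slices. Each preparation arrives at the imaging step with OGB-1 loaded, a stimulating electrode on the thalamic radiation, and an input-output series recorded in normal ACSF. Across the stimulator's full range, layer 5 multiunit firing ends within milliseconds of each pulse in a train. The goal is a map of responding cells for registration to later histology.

1. Stay in normal ACSF. High-divalent solution is useful when recurrent bursts, called UP states, begin before direct spiking and cannot be avoided by lowering the current. These slices show no sustained firing at any intensity, so there are no bursts to suppress.
2. Image where the early layer 4 field response peaks, because thalamic input is strongest there.
3. Choose a current that gives a strong, stable early response, and deliver four pulses at 40 Hz. Needlessly weak input leaves targets below threshold.
4. Continue watching layer 5, since the appearance of prolonged activity would mean reconsidering step 1.
5. Average nine or more trials to reduce noise. Mark cells with ΔF/F greater than three baseline standard deviations over about 130 ms.
6. Record from several marked cells to check detection and timing. Latency under 10 ms and jitter under 1 ms support monosynaptic drive, which a quiet network alone cannot prove.
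7. Apply CNQX plus APV last. Remove cells that still respond, as they are probably activated antidromically.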